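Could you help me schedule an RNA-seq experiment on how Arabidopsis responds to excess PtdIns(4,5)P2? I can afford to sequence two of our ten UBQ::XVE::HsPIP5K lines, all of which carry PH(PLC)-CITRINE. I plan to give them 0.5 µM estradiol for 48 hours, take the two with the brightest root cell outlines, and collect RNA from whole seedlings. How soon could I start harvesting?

Harvest only after a lipid assay, because your comparison depends on choosing active lines. This induction massively converts seedling PtdInsP to PtdInsP2 while PH(PLC) remains cytosolic in roots, so cell outlines could steer you away from your best material.

For each line, prepare three induced and three mock samples, each containing three six-day-old seedlings. Give every sample 10 µCi of ³²P-orthophosphate for about 20 hours. Extract the lipids, run thin-layer chromatography, and quantify both lipids by phosphorimaging. Sequence the two lines with the largest shift over mock.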